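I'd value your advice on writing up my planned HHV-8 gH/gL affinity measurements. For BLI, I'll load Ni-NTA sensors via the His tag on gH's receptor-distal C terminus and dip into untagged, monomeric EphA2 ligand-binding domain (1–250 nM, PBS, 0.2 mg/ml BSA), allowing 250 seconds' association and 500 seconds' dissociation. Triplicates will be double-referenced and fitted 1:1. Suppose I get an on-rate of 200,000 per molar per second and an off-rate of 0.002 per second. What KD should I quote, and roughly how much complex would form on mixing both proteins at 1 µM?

BLI follows material accumulating on the sensor, and with a monomeric analyte binding one site there is no avidity, so KD is simply the off-rate divided by the on-rate. Could tethering gH/gL change that affinity? It would have to obstruct or distort the binding site, but your tag is at the far end of the molecule, leaving that site exposed. I see no reason to expect a meaningful shift. Your concentrations also bracket the expected KD, and 500 seconds allows about 63% dissociation, enough to define the off-rate.

Dividing 0.002 by 200,000 gives 10⁻⁸ M, so quote a KD of 10 nM, with both rate constants, the spread across triplicates and the assay conditions.

At final concentrations of 1 µM each, binding depletes both free proteins, so solve (1,000 − x)²/x = 10, with x in nanomolar. That gives about 905 nM. You should get roughly 0.9 µM complex, with 90% of each protein bound and about 0.1 µM of each left free.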